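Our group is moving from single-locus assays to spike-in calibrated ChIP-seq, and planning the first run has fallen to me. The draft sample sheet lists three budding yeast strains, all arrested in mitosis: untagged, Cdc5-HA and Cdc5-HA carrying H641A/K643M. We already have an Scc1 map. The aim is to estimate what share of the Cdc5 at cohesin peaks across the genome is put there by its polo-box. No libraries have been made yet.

The only mutant on the sheet still has Trp517 and the rest of its peptide-binding cleft. It lacks just the phosphate pincer, so I would expect cohesin peaks to stand at half their height or more. We would report partial dependence for recruitment that needs docking almost completely, and no spike-in can correct that. Here is my revised plan.

1. I will add W517F/V518A/L530A, which is the change that matters most. Disrupting the cleft should nearly flatten those peaks. W517F/H641A/K643M would serve too. The pincer strain stays, described as a partial allele.

2. The new mutant cannot sustain growth, so I will express it, tagged, from its own promoter in cells with a repressible wild-type copy. Every strain will get the same background and treatment: G1 arrest, about 30 minutes of repression, then release into a G2/M arrest with that copy still off.

3. I will pick arm peaks from the Scc1 map, because centromeres hold little Cdc5 for their amount of cohesin. For each peak, I will use calibrated ChIP/input to calculate the fraction retained, (mutant − untagged)/(wild type − untagged).

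4. I will blot for the tag to make sure that mutant and wild type are equally abundant. Changing hydrophobic residues could still affect folding, so missing peaks will not prove a need for phosphorylation.

5. I will therefore test the partner too, replacing Scc1 serines 183, 194, 195, 219 and 220 with alanine in one allele and confirming that it still loads onto chromosomes. Mutating only its Cdk consensus sites would leave recruitment intact.

Subtelomeric signal should persist in the triple cleft mutant, so I will analyze it separately. The effect sizes I am expecting rest on limited evidence, and I will check a few arm sites by qPCR before paying for sequencing.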